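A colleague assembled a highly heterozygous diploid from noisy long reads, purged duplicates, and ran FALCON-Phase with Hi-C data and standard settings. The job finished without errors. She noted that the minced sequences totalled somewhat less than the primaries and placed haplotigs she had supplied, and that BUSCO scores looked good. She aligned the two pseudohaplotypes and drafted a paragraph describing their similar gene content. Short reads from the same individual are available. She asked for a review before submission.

The shortfall after mincing deserves attention, because cutting contigs into pieces should conserve their length. The likely explanation is that placement clipped haplotigs to their aligned spans, removing ends unique to one haplotype. Good BUSCO scores cannot exclude this, since they sample only conserved genes.

She should quantify the deficit and run Merqury on her input and on both phases combined. An enlarged peak of missing k-mers at half the homozygous depth would show that real heterozygous sequence was lost.

Unless the loss is slight, she should alter the placement script to give every placed haplotig coordinates from zero to its complete length, still located by its alignment. She should then redo placement, mincing, Hi-C mapping and phasing, and repeat both checks. The remedy is not widely tested and does not establish that each restored end is properly phased.

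Her comparison also needs replacing. Pseudohaplotypes share copied primary sequence wherever haplotigs are missing, which manufactures similarity. She should align unzip-style haplotigs to the phased primaries and verify any gene absence using depth and breakpoint-spanning reads.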